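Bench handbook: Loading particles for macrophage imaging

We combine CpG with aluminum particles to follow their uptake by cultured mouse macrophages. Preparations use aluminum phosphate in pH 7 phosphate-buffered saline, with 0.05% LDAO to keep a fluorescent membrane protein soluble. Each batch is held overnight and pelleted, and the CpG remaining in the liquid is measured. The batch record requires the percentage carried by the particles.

1. Total the LDAO from all ingredients, because protein stocks contribute detergent.
2. Process particle-free CpG with zero, carryover and 0.05% LDAO exactly like a batch. This is the essential step. Full-strength LDAO can remove CpG from neutral saline, apparently by precipitation, while the tube stays clear. Support is limited and varies between laboratories, so verify it in your buffer.
3. Measure against matched blanks and divide each supernatant concentration by the detergent-free value. A detergent-containing control alone would hide its own loss.
4. If recovery is low, omit components individually to locate the cause. Reduce LDAO if it is responsible and the protein tolerates it.
5. Record loading as 100 × [1 − (sample/particle-free control)] only when recovery is complete within replicate error. Otherwise, precipitate may be counted as cargo.
6. Measure particle zeta potential without CpG. Negative particles should carry little, so partial depletion points first to detergent incompatibility.
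7. Repeat the recovery check with protein and after storage, because complete mixtures can lose CpG at much lower detergent levels.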